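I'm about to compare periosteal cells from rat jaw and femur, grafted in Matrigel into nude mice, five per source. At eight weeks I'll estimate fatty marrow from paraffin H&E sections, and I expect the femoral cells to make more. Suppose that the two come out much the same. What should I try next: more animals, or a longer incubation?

Before either, ask what went into the measurement. You are recognising a cell by a very simple shape, and other things with that shape will add to the total, which can bury a real difference. Automated pollen counts suffer in this way when stained blobs, probably expelled cytoplasm, are taken for live grains and make a poor variety look better.

In your grafts, the extras would be clear vacuoles, probably remnants of Matrigel, which can last eight weeks. Both sources could look equally fatty even if neither made fat, and more mice wouldn't reveal that.

I would next stain the existing blocks for perilipin, which works on paraffin. Since you haven't harvested yet, also freeze part of each graft for Oil Red O, and carry a piece of fat through both procedures. Recount only vacuoles with perilipin rims and supporting lipid staining. Then check the cavities for blood precursors, megakaryocytes and sinusoids, so that inflammatory infiltrate isn't entered as marrow.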